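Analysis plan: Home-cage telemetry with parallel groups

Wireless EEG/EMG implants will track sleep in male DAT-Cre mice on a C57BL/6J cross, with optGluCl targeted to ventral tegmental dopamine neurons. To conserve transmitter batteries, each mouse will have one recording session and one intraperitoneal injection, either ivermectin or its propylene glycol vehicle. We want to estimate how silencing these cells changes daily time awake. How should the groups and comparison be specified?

The conventional two-arm comparison of drug and vehicle in channel-expressing mice cannot separate silencing from ivermectin's own action. In these males, 10 mg/kg promotes waking and suppresses NREM and REM sleep without functional GluCl, however the signals are collected.

We will therefore use 5 mg/kg, which alters sleep when both subunits are expressed but causes no detectable control change over 48 hours. After screening that dose in β-only mice, we will randomize animals to four arms, crossing virus (α+β or β only) with injection (ivermectin or vehicle). All injections will have equal volumes and be given at lights-on. Transmitters in every arm will run from 24 hours before dosing until four days afterward, since reduced dark-phase waking is expected on days two to four.

The β-only arms will be compared first. A matching shift could explain the phenotype, an opposing shift could mask it, and an apparent null must have confidence intervals excluding an equally large effect.

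Our primary estimate will be the drug–vehicle difference between the α+β arms minus that between the β-only arms, tested as the virus × injection interaction.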